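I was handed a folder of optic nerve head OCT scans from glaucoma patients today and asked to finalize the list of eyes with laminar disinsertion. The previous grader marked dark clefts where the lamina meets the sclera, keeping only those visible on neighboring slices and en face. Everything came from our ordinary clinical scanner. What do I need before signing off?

Repeated appearance won't settle this. Scleral birefringence can shift light into a polarization our scanner misses, darkening intact tissue in every view. I need rescans with two balanced, orthogonal polarization channels. From their complex signals, I'll first relocate each cleft in |E1 + E2|², the conventional equivalent, then view that slice in the polarization-independent |E1|² + |E2|². If it fills in, it's an artifact. If it stays and isn't shadowed, that supports a defect. Wherever I can't get a rescan, I'll write "suspected defect, birefringence artifact not excluded."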